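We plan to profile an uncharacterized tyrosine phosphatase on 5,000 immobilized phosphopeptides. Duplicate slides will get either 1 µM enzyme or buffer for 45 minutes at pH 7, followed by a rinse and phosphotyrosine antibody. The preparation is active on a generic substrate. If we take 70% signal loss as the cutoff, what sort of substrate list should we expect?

Your baseline omits everything in the enzyme tube, although your question concerns catalysis alone. Adding material has consequences of its own, and such a baseline assigns them all to the activity you had in mind. Fly physiologists meet this with Gal4, a protein used to turn on introduced genes. By itself it somehow alters transmission from nerve to muscle, and comparison with normal flies makes the introduced gene look responsible.

On your slides, adhering enzyme could exclude the antibody, or an impurity could attack peptides. Expect a list that may be reproducible and still overcount substrates. I can't predict by how much, but a catalytically dead mutant can produce a longer list than active enzyme, which remains unexplained.

Passing your cutoff therefore won't show that phosphate was removed. Add slides with 1 µM catalytic mutant, examining shared hits for substrate trapping, and slides with enzyme plus 100 µM orthovanadate, which should preserve signal. Since the inhibitor can block binding too, also stain for the enzyme itself. Then measure product from soluble peptides by HPLC. True hits should yield it, and a randomly chosen non-hit should not. Until then, report candidates with reduced antibody signal.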